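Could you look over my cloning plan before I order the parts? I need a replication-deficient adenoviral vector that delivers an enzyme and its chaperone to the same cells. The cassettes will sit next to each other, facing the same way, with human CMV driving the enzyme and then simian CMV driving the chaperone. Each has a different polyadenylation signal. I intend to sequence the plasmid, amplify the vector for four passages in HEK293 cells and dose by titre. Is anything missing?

Change one promoter before ordering. Pair human CMV with an unrelated promoter such as EF1α, even if expression drops, and keep the different polyadenylation signals.

Human and simian CMV share only about 61% identity, yet they can recombine as the vector grows, probably through short conserved stretches. Your enzyme gene lies between them and could be nearly gone within three passages. Both of your checks would miss this, because the plasmid can stay stable in bacteria and the shortened virus still grows.

Evidence for this promoter pair is narrow, and the replacement needs verifying with your genes too. Extract DNA from purified virus at passage four and digest it beside the plasmid, using enzymes that release the enzyme gene as its own fragment. Look for extra bands and for fading of that fragment against the backbone bands.

Before dosing, measure enzyme gene and backbone copies by qPCR. Divide the gene/backbone ratio in virus by that in plasmid. The result is the most that your intact fraction could be, and a substantial shortfall means rebuilding.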